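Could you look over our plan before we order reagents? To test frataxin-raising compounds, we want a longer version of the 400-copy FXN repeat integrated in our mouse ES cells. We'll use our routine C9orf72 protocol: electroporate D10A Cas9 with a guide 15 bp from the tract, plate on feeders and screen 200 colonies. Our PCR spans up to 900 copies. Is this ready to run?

Long products often drop out of PCR, but your assay has ample headroom.

My concern is that you are moving a protocol to a new sequence while relying on the cell to make the product. An enzyme only supplies damage, and what repair makes of that damage can differ between sequences. Here the nick is the damage and the repeat motif is what has changed. For unknown reasons, nick-induced expansion works at C9orf72 but can be undetectable at the FXN and TCF4 triplets. You could pick all 200 colonies and have nothing longer to treat.

Make one adjacent double-strand break with wild-type Cas9 instead. Precomplex about 120 pmol of protein with 230 pmol of guide, electroporate two million cells, and pick 200–300 colonies ten days later. Most tracts should stay unchanged, with roughly 3% gaining 100–240 copies. That estimate is thin and other labs' results are mixed, so check it on your first plate against untreated subclones. Confirm gains by long-read sequencing, sequence both flanks, and include cut but unexpanded siblings in the compound tests to control for small indels.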